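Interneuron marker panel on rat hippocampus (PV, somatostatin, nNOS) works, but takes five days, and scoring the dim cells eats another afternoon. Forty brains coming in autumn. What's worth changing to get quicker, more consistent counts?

I'd run all three markers together in a three-day protocol and automate the scoring. Consistent fixation and a fixed rule for dim cells will gain you the most.

1. Standardize fixation. Perfuse with 4% PFA and use one timed post-fix, around 2 to 4 hours. Even brief 4% can hide weak nNOS, so if those are your dim cells, pilot brief 1% PFA with no 4% step. The gain in rat is uncertain, and pyramidal cells may stain too, so check that PV, somatostatin and automated scoring still work before switching. Sink in 30% sucrose, cut at 40 µm, and bank sections in cryoprotectant at -20°C.

2. Combine primaries from three hosts, such as guinea pig PV, rabbit somatostatin and goat nNOS, with cross-adsorbed donkey secondaries. Keep your current antibodies if their hosts are compatible.

3. Shorten the schedule. On day one, block for an hour in 5% donkey serum with 0.3% Triton and start the primaries. On day two, wash, give secondaries two hours, and mount. Image on day three. If the section centers stain weakly, allow a second night in primary.

4. Brighten the dim cells. Put the weakest marker in the red or far-red channel, away from green autofluorescence, and PV in green. Try citrate retrieval at 80°C for 20 to 30 minutes, keeping tyramide amplification as the fallback.

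5. Batch the work. Stain eight to ten brains at a time in mesh inserts, with groups balanced, one lot of each antibody, and a reference brain's sections in every run. Take every twelfth section from a random start over a defined dorsoventral range.

6. Score by rule. Acquire stacks at fixed settings, detect somata with Cellpose or QuPath, and call positives against local background with a cutoff set before unblinding. Review only the borderline cells, and check that a slightly different cutoff gives the same conclusion.

Before autumn, compare the old and new staining protocols on adjacent sections from two or three spare brains, and validate the software against blind manual counts. This gives you densities for comparing groups. If you need absolute numbers, or hippocampal volume might differ, use the optical fractionator instead.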